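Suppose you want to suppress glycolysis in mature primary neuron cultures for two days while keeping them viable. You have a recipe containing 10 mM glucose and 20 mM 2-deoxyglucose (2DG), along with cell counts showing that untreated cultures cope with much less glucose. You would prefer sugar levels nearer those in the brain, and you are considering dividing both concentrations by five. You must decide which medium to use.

Question 1. Should the diluted mixture be equally safe?

Answer. No. Expect more death as both concentrations fall, even though the cells see less 2DG. Simple competition suggests a reason: v = Vmax × G / (Km + G + Km × D/Ki). Here v is glucose flux, Vmax is its maximum, G and D are the glucose and 2DG concentrations, and Km and Ki are their half-saturation constants. Dilution shrinks every term in the denominator except the lone Km, so flux falls unless that term is negligible. For transporters with millimolar Km values, it is not. A small glucose supply also runs out sooner. That neurons die by dropping below a minimum flux is plausible but untested.

Question 2. Why do the existing counts not settle the matter, and what would?

Answer. They describe glucose use without a competitor. A supply that is sufficient then can become insufficient with 2DG. First test 10, 5, 2 and 1 mM glucose alone for the full two days, since the lowest levels might do some harm themselves. Then test 10/20, 5/10, 2/4 and 1/2 mM glucose/2DG, giving each a control with equal glucose and mannitol in place of 2DG. Score death as the number of propidium iodide-positive nuclei over the number of Hoechst-positive nuclei. Compare each pair in several independent preparations.

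Question 3. How do you make the final choice?

Answer. Take a mixture that adds no death above its control, most likely 10/20 mM, and track survival beyond two days. Should it fail, try extra glucose instead of further dilution. Next, show that the chosen medium inhibits glycolysis, for instance by a fall in NADH/NAD+ at roughly two hours. Evidence for any particular cutoff is thin, so titrate again if cell density, medium volume, glia or other fuels change. Do not assume the answer transfers to brief exposures, slices, other cell types or animals.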